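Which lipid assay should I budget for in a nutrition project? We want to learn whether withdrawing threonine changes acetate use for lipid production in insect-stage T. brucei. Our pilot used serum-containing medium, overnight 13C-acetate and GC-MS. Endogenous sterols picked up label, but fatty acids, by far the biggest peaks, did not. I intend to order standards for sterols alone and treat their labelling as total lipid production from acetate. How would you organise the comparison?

Your unlabelled peaks are also your biggest peaks, and that is the warning. Enrichment reflects new tracer carbon as a share of the whole pool. A large fatty acid pool, partly scavenged from serum, can take in as much acetate as sterols and still look like natural background. With a sterol assay alone, you could mistake diversion into fatty acids for falling lipid production.

Budget for radiolabelling both classes. For each threonine condition, keep glucose and leucine fixed and give about 10^8 cells 16 hours in 5 ml containing 4 mM acetate plus 10 µCi of [1-14C]acetate. Extract, transesterify, resolve sterols and methyl esters on thin-layer plates, and count them. Natural 14C is negligible, so unlabelled lipid does not mask the signal.

Calculate nmol retained as band dpm divided by medium dpm per nmol of acetate. Normalise to time and cell number, then compare both the sum and the split. Neither includes synthesis from other precursors. I cannot predict the effect of threonine withdrawal alone, so measure both classes in every condition.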